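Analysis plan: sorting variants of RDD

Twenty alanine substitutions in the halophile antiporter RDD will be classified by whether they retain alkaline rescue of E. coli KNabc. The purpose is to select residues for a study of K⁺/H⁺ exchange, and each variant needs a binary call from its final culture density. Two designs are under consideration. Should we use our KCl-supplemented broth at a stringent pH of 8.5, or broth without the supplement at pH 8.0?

We will omit the KCl and test at pH 8.0. Under those conditions, KNabc carrying wild-type RDD grows and negative controls do not. With the usual 87 mM KCl, negatives grow at pH 8.0, and although pH 8.5 stops them, it can stop an active antiporter as well. The first design could therefore make a dispensable residue look essential.

The medium will contain 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, with no KCl or NaCl added. Each strain will first be grown at pH 7.0 without added KCl to an OD600 of 1.0. It will then be transferred at 1% into pH 8.0 medium and a matching pH 7.0 culture. Both will be read after 24 hours at 37 °C.

Controls will be checked before any variants, and repeated with every batch. They are wild-type RDD, empty vector and Halomonas alkaliphila NhaD, which exchanges Na⁺ but not K⁺. A batch is acceptable when all three grow at pH 7.0 and RDD alone grows at pH 8.0. Growth of NhaD with a failed vector would show that rescue is not potassium-specific. If the controls do not separate, we will pause and try adjusting pH or KCl.

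Variants growing at both pH values will be classed as retaining rescue, and those growing only at pH 7.0 as losing it. Any that fail at pH 7.0 will be left unscored. Loss of rescue will not be equated with loss of antiport, because a substitution could lower expression, reduce affinity or leave a K⁺-only carrier, and the screen may miss these. Retained rescue could involve trace Na⁺.

Before assigning a role to any residue, we will measure that variant's antiport beside wild type in everted vesicles with sodium-free KCl, and base the assignment on that measurement.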